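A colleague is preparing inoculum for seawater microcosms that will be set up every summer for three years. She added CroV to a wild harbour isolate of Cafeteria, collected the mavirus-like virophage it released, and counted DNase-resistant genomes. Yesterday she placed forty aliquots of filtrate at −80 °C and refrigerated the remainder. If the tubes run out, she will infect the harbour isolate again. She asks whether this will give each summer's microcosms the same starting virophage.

Neither supply is dependable. Free mavirus-like particles are reported to stop being infectious once frozen, and the wild host may release a different mixture each time. The freezing claim is poorly documented, so she should check whether a thawed aliquot multiplies with CroV. Counting its genomes cannot settle that.

She should use the refrigerated remainder within two weeks to make carrier cells for freezing.

1. Filter it twice at 0.22 µm and add several doses to Cafeteria lacking inducible virophages. Leave out CroV so that the cells survive.
2. Passage for a week while the virophage integrates, then choose washed cultures showing 0.1–0.3 polymerase B copies per host genome.
3. Seed several plates at 0.3 cells per well, screen a week later, and cryopreserve positive clones and unmodified host.
4. Each summer, thaw the same clone, add CroV at a multiplicity of 0.01–0.1, and filter twice once 90% of cells have died.
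5. Amplify once in unmodified host, at multiplicities of 0.1 for CroV and no more than 0.01 for virophage, since higher doses can suppress CroV.

Before relying on the bank, she should recover and sequence its virophage, because a clone usually captures only one variant.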